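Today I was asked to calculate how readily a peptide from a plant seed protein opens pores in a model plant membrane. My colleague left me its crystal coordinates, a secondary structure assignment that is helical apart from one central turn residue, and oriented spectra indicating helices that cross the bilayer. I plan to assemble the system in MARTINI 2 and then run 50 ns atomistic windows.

That single turn residue is enough to make a hinge. Without its helical restraints, peptides can lodge in the pore as U shapes for microseconds, so my windows could look converged yet read tens of kJ/mol higher. Given the spectra, I will mark the entire chain helical and leave any bending to the atomistic stage. The evidence for this is narrow and labs disagree, so I will count folded and spanning chains before and after backmapping and, if time permits, report a hinged run separately.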